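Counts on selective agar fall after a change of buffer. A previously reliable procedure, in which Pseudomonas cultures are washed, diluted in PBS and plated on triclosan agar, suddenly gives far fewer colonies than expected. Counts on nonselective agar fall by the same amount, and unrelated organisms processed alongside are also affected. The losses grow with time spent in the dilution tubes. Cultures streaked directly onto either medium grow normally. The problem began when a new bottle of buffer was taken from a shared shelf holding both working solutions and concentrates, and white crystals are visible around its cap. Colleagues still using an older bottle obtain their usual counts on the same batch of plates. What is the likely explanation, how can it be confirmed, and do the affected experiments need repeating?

The new bottle is most likely 10× PBS used undiluted. At roughly 1.4 M salt, it can cause osmotic injury that worsens with exposure, and it readily leaves crystals around the cap. Normal direct streaks and colleagues' counts clear the cultures and plates. A wrongly prepared or chemically contaminated buffer is the less likely alternative.

Set the bottle aside and check it:

- Read the label and compare conductivity with the old bottle. Working PBS is about 15 mS/cm, and concentrate reads several times higher. Check pH too, although that alone will not identify a concentrate.
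- Dilute one culture in the old buffer, the suspect buffer and the suspect buffer diluted tenfold with sterile water. Plate immediately and after 30 and 60 minutes.

High conductivity, with counts restored by dilution, confirms the explanation. If conductivity is normal but cells still die, suspect incorrect pH, detergent or disinfectant, and discard the bottle. Use fresh 1× PBS or 0.9% saline meanwhile.

Experiments in which live cells were washed or diluted in that buffer need repeating, including those where it was used to prepare inocula. No correction factor is reliable, because losses vary with time and organism, so even ratios are suspect. Tell anyone else who used the bottle, and store clearly labelled concentrates separately.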